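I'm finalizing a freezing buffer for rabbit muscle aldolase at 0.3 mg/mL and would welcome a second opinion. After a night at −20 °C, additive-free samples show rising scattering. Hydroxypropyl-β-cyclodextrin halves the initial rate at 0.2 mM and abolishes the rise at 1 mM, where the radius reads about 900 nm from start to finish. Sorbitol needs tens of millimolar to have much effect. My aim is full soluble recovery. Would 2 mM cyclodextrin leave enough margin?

That 900 nm radius is present in your very first reading, although native aldolase measures only a few nanometres. Large aggregates formed before recording, and the cyclodextrin is holding their size constant. Because they dominate the signal, your trace could conceal anything from a slight loss to an almost complete one. The 0.2 mM value describes growth only, so it cannot anchor a safety margin.

1. Freeze both additives from about 0.05 mM upward, taking cyclodextrin to around 100 mM and sorbitol to several hundred.
2. Thaw, centrifuge and read the remaining protein absorbance, A. With A₀ from never-frozen aldolase, the fraction precipitated is 1 − A/A₀. Prefer a brief ultracentrifuge spin, as a benchtop machine may clear less.
3. Adopt the lowest dose with no measurable loss. This result decides the buffer, even if it reverses your ranking and favours sorbitol.
4. Confirm by sedimentation velocity that the survivors are still tetramers. Check their melting transition too, since concentrated cyclodextrin can destabilize a protein.

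Retained activity will need its own assay.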